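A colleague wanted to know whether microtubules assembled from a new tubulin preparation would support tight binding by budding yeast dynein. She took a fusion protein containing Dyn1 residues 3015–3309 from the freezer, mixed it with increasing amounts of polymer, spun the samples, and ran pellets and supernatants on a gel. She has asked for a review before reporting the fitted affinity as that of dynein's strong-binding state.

Reusing a stock fusion is customary, but this one reports weak binding. Four residues switch the alignment of the stalk helices, and 3015–3309 behaves as the weak 89:82 register, whatever its label says. Good tubulin could therefore look poor.

She should repeat the titration with Dyn1 3097–3220 grafted directly onto the coiled coil of seryl-tRNA synthetase, expecting a Kd near 1 µM. That is roughly ninefold tighter, although the ratio is imprecise. Alternatively, she can use a 3019–3309 fusion (85:82), disulfide-linked through K3077C/A3250C and kept free of reducing agents.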